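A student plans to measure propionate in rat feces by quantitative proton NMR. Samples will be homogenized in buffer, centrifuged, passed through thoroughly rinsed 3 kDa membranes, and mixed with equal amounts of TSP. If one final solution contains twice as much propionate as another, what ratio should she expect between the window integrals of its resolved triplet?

Integrals are proportional to concentration only if the target has the window to itself. Signal from other material adds to both readings and distorts their ratio. In Bligh–Dyer extracts or merely centrifuged fecal water, broad background at 1–5 ppm, probably from macromolecules, can do this even when every peak is sharp.

That error requires the responsible material to reach the NMR tube. These samples cross a 3 kDa membrane, which holds it back, and rinsing has cleared the membrane's glycerol. She should expect a ratio close to two, and can integrate against TSP in the ordinary way, with no additional background subtraction.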